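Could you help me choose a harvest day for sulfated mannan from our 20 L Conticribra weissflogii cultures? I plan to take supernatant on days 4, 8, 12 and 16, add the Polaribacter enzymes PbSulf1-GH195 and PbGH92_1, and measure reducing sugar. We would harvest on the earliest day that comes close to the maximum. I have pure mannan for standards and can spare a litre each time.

Enrich the samples before comparing days. There are anecdotal signs that these enzymes can be inactive in unpurified C. weissflogii medium yet work after anion exchange, so a flat curve could hide plenty of mannan. Inhibition by other sulfated glycans is one guess. Another is dilution, as cultures can hold roughly a thousandth of the 1 mg/mL in a standard digest. A narrow salt window addresses either.

1. Load the same volume of cell-free medium from each day onto an anion exchanger. Wash off the other anionic glycans at 0.5–1.2 M NaCl, then collect the 1.35–2.5 M fraction.
2. Desalt it into a small, recorded volume. Expect to lose about a fifth of the mannan.
3. For every day, prepare unspiked sample, sample with heat-inactivated enzymes, and sample spiked with a measurable amount of pure mannan near the level you need to detect. Prepare buffer with and without the same spike.
4. Digest with 0.01–0.1 mg/mL of each enzyme in 10 mM MOPS at pH 7.5, with 500 mM NaCl and 3.5% sea salts.
5. Measure reducing ends with PAHBAH, which responds linearly. The main product is mannose-6-sulfate, so a free-mannose assay would also need PbSulf2.
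6. Subtract unspiked from spiked readings. Equal gains in sample and buffer mean the enzymes work, while a smaller sample gain means interference. Check every day, because the medium changes as the culture ages.
7. Digest a dilution series of pure mannan. Subtract the heat-inactivated background from your samples, read off their concentrations, and divide by the overall concentration factor and by about 0.8. Convert the detection limit likewise, and confirm that it lies below any yield worth harvesting.

Record a blank day as "not detected", with its limit, only if spike recovery and sensitivity both pass. If either fails, treat that day as inconclusive, enrich again and repeat with the spike. Once the days have passed these checks, harvest on the earliest one near the highest corrected concentration.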